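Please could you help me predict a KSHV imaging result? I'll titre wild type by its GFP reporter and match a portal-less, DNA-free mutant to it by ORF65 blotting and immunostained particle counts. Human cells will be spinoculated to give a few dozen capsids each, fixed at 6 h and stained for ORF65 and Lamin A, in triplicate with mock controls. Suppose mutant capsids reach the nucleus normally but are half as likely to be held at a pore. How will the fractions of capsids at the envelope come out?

The mutant should have a lower fraction of its capsids at the envelope, roughly half the wild-type value. For illustration, if 50% of wild-type capsids are there, expect about 25–30% for the mutant.

Both viruses reach the nucleus equally well, so the difference is set by retention. Mutant capsids that are not held will tend to remain in the nearby cytoplasm. A few undocked capsids of either type will lie too close to Lamin A to be resolved from it, which may bring the measured ratio a little above one half.

Dose could compress the difference if capsids were competing for docking sites, but a human nucleus has roughly a few thousand pores. A few dozen capsids would occupy only about one per cent of them, so saturation is not a concern. Matching by ORF65 and particle counts also gives comparable inputs even though the mutant cannot express GFP. Calculate the envelope-associated fraction per cell and compare the means of the three replicates, where the mutant's deficit should be apparent.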